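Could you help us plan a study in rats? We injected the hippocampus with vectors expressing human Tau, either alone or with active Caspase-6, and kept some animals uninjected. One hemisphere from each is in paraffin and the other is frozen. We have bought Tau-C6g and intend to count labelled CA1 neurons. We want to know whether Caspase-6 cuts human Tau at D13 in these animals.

Make a denaturing western blot of the frozen hemispheres your main assay. Tau-C6g stains paraffin sections of mouse brain that lacks its epitope, so labelled neurons do not establish cleavage. The evidence is limited, and you should check rat sections using your uninjected animals.

Prepare a standard by digesting about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Also digest 100 µg of heat-soluble protein from hippocampus expressing human Tau. Run these and their undigested counterparts beside about 20 µg of each lysate. Use a Tau-C6g dilution that detects the digested standard but not intact Tau. On parallel blots, loss of Tau12 signal with total Tau preserved supports successful digestion.

Accept a Tau-sized band only if uninjected brain and undigested recombinant Tau lack it. To credit Caspase-6, you also need an increase over rats given Tau alone. If no band appears, report the result as inconclusive, because this antibody can miss cleaved brain Tau even while detecting the standard.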